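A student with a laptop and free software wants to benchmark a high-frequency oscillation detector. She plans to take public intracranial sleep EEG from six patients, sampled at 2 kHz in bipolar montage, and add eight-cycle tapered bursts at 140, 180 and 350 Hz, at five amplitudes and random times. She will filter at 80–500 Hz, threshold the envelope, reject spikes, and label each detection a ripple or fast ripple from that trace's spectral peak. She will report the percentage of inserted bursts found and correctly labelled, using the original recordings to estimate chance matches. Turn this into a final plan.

An inserted burst could be lost in filtering or emerge with the wrong label, but these frequencies leave little room for either. Sampling at 2 kHz represents 350 Hz comfortably. Eight cycles with a Hann taper spread the main energy about a quarter either side of the centre frequency, so the 180 Hz burst extends to roughly 225 Hz and the 350 Hz burst spans about 260–440 Hz. All three therefore stay within the passband and on the correct side of the usual 250 Hz boundary. Because they are added to signals that are already bipolar, they cannot cancel through subtraction of contacts.

Rectification could double 140 and 180 Hz into the fast ripple range, but that would matter only if the spectrum came from the rectified signal. Here the envelope serves to locate events, and the trace used for labelling is most naturally the band-passed one. Background activity near 80 Hz could outweigh a 350 Hz burst, which lasts only 23 milliseconds, in a long spectral window. Within the detection itself, however, a burst strong enough to cross threshold will probably dominate, and errors near threshold are part of what the five amplitudes are meant to reveal.

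Spike rejection may discard bursts that land on spikes, which is also real detector behaviour and belongs in the score. Native oscillations or mains harmonics could be credited as insertions, but scoring the same times in the original recordings estimates that contribution. The percentage will describe recovery of synthetic events and will not establish a false detection rate.

The plan should go ahead as proposed. She should insert the bursts, filter, threshold and reject spikes, then label each detected segment from its band-passed spectrum. The final report should give the percentage found and correctly labelled by frequency, amplitude and patient, alongside the chance match rate.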